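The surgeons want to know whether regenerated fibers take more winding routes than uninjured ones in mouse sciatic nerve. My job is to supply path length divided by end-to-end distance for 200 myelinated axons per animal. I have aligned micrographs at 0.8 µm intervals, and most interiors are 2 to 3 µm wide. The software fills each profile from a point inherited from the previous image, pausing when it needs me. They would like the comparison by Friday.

The natural first move is to load alternate images, since tortuosity needs only centerlines. With axons this thin, that would give me more to fix. Slight bends, shape changes or alignment errors push the seed out of an interior only a few pixels wide. Doubling the gap nearly triples the failures per step, so half the images means roughly a third more corrections. An estimate of drift from tilt would miss this because it assumes straight, regular tubes.

I will therefore propagate through every 0.8 µm section, in grayscale. The size of the penalty rests on limited evidence. Before allowing any skipping, I would run the same representative axons over one short stretch at full, half and one-third sampling and compare total stops.

A trace that hops to a neighbor adds a false bend, which could pass for an effect of regeneration. I will check for path jumps, sudden area changes and traces lying between sheaths. Only then will I sum the three-dimensional steps between centroids, divide by end-to-end distance and summarize by animal.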